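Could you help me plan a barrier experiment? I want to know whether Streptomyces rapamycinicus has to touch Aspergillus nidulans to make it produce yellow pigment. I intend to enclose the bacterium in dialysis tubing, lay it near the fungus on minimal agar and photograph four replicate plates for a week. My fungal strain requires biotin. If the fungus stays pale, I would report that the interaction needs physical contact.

Keep the tubing, but change the agar. This bacterium secretes polaramycin B, which induces the pigment without contact. The yellow is easy to see in thin mycelium on nutrient-free agar and, judged by eye, seems much harder to see in dense growth on minimal agar. Tubing weakens the colour too, so your plan could make a diffusible signal look absent. Confining the food to plugs should give you a much clearer view.

1. Make the base agar with only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. This is the change that matters most.
2. Cut two 15 mm wells on opposite sides of each plate. Fill the fungal well with Aspergillus minimal agar plus your biotin, and use M79 agar for the bacterial plug.
3. Inoculate the fungal plug with 1 µL of spores at 5 × 10⁶/mL and the bacterial plug with 1 µL at 5 × 10⁸/mL.
4. Enclose the bacterium with its food in sterile dialysis tubing. Seat the membrane against the base agar so that molecules can pass, and keep the outside free of spores.
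5. Alongside your four replicates, prepare fungus-only plates with uninoculated M79 in tubing. These show whether the materials alone colour the fungus. Add plates with an unenclosed bacterium to show the full response.
6. Incubate at 30°C for seven days. Watch the side of the fungus facing the bacterium, and expect a fainter yellow on the tubing plates.

If the fungus yellows opposite the enclosed bacterium while the fungus-only plates stay pale, report that contact is unnecessary. If nothing colours, hold off on claiming that nothing diffuses. Instead, make a concentrated extract of a bacterial culture and test it on the fungus beside an extract of uninoculated medium, taking colour with the bacterial extract alone as evidence of a chemical signal.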